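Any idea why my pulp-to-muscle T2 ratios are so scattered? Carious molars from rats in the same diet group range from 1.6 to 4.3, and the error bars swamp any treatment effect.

My best bet is that you're pooling teeth at different disease stages. Rats on one diet develop very different lesions, and the ratio doesn't rise steadily with severity. In young rats, even sound horns are bright, inflammation mainly widens the bright area, and severely inflamed pulp at an exposure darkens. Your lowest ratios may be your worst teeth.

The quickest check is to look at sound molars from the same scans. If their ratios are tight, the spread is probably biological. If they scatter too, suspect the measurement.

- For biological spread, plot ratio against lesion depth, separately for each molar position and age, marking exposed pulps. Consider the proportion of teeth per rat with brightness beyond the horn or a dark zone as your outcome, once checked against histology. Don't adjust the treatment effect for depth, since treatment may work by reducing it.
- Partial volume is likely if low ratios come from the smallest outlines. Use the maximum in a small region beneath the lesion, which resists dark dentin, with consistent placement and slice orientation.
- An unstable muscle reference tends to shift all teeth in a scan together. Muscle is dark on T2 and surface coil signal falls with distance, so use a large, fat-free region on the same side at the pulp's distance from the coil. Confirm that echo and repetition times match too.

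Remeasure the five highest and five lowest teeth blind before redoing everything, then analyze rat averages or use a mixed model, including baseline values if available. If sound teeth still vary widely, switch to T2 mapping and let histology carry the treatment comparison.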